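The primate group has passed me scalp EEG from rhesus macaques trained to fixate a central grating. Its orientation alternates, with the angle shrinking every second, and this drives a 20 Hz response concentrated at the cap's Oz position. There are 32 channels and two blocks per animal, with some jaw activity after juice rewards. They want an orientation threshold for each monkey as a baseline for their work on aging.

What matters is whether small angles produce a response that stands out from the background. Averaging the entire cap for a reference would carry jaw activity into Oz while barely touching the noise common to the back of the head.

Once faulty channels are fixed, I will instead reference to the mean of Oz and its four surrounding electrodes. Oz becomes 0.8 × (Oz − neighbor mean), roughly a Laplacian, so including it only changes the scale. I expect smaller amplitudes, but the noise may shrink further still.

For each angle I will average the waveforms, then calculate z = (20 Hz amplitude − noise mean) / noise SD, using six bins per side and skipping the adjacent ones. I will use the single channel with the best mean z over the larger angles. Working toward smaller angles, I mark the last nonsignificant step preceded by at least three of four above 2.33.

I am borrowing from thin human evidence, and monkey heads differ. I will check both references for z-scores, missing thresholds and block-to-block agreement before committing.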